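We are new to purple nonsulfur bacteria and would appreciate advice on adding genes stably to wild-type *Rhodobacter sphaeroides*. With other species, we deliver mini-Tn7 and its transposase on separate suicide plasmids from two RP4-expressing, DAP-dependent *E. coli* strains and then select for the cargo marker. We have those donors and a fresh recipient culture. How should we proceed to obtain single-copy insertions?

Add a conjugal helper strain from your very first attempt, and prepare a transposase-expressing recipient in parallel if time or yield matters. Your customary mixture may give no colonies in this organism. A helper such as pEVS104 in a DAP auxotroph improves matters even when the donors are already transfer-proficient, although the reason is unclear.

Bring washed cultures to OD600 3. For each milliliter of recipient, add 400 µL apiece of helper and transposon donor, plus 200 µL of transposase donor. Collect the cells at 4,000 × g and incubate them on nonselective DAP agar at 30°C, testing both four hours and overnight. Spread dilutions and the concentrated remainder on selective Sistrom's plates lacking DAP.

For substantially better recovery, first give the recipient a replicating pBBR1 plasmid with constitutive tnsABCD, which probably overcomes a shortage of transposase. Maintain selection until mating. Once you have integrants, a day without antibiotic should cure about a third, so patch twenty and confirm their insertions by PCR.

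These recommendations rest on little data, so measure resistant colonies per viable recipient before scaling up.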